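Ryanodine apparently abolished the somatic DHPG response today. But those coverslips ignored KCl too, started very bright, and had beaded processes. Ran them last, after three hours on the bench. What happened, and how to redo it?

Those cells were almost certainly dying, so today's result tells you nothing about ryanodine. A bright baseline and beaded processes indicate calcium overload, and ryanodine should leave much of the KCl response intact. Three hours on the bench is the likeliest cause, particularly in bicarbonate medium, which turns alkaline in air. Evaporation or prolonged dye loading could have added to it.

Next time, keep coverslips in the incubator and stagger loading so that each is imaged at the same interval after washing. Record in HEPES saline at pH 7.4, with osmolarity matched to the culture medium. Alternate vehicle and ryanodine coverslips, starting with ryanodine and ending with vehicle.

Give 20 to 50 µM ryanodine for 20 to 30 minutes, with matched solvent at 0.1% or less, then 50 to 100 µM DHPG, and finish with 50 mM KCl. Decide beforehand to exclude coverslips with high baselines, beading or no KCl response, and count exclusions by group. If only fresh ryanodine coverslips deteriorate, check the stock and dilution.

Confirm the block on a spare coverslip with repeated 10 mM caffeine pulses, since ryanodine binds open channels and the first response may survive. DHPG releases calcium mainly through IP3 receptors, so a partial reduction in healthy cells would be unsurprising.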